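When does a negative result merely mean "not yet"? In certain mutant mice with a weak progesterone response, the signal that triggers embryo implantation fails if injected on the normal day. The uterus becomes receptive about a day late, and the same injection then works.

Likewise, the clear zone around an antibiotic disk may be empty at the customary 20-hour reading but contain colonies at 40, because surviving bacteria can be slow to show. Each test uses a timetable made for typical cases and so misses the stragglers.

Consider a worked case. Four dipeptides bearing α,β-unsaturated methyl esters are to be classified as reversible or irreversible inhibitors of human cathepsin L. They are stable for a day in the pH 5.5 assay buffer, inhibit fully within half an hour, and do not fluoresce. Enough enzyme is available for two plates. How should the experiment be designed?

A verdict of "reversible" is also a negative result, since it says that permanent inactivation has failed to appear. The preincubation before dilution corresponds to the time allowed the uterus or the colonies, and the straggler is probably a bond forming within an already inhibited complex. Cut it short and an inactivator passes as reversible. Unlike bacteria, however, purified enzyme only deteriorates while one waits, which the controls must allow for.

These esters may need hours to become irreversible, however soon their progress curves flatten. Mix 100 nM enzyme with 500 nM compound, and dilute samples 100-fold into substrate at 1 and 12 hours. Express each final rate relative to vehicle-treated enzyme of the same age. Recovery that sinks towards zero provisionally indicates slow inactivation, and only substantial, unchanged recovery supports reversibility over that period.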